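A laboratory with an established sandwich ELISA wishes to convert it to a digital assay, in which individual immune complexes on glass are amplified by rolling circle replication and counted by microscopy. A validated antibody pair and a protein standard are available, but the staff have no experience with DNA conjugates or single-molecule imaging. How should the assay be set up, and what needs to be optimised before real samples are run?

The simplest route is to retain the sandwich and attach a biotinylated DNA primer to biotinylated detection antibody through streptavidin, avoiding custom conjugation.

1. Prepare circles by ligating a phosphorylated padlock on a template. Practise amplification and counting on streptavidin glass before adding antibodies.
2. Coat chambered epoxy glass with capture antibody at about 50 to 100 µg/mL. Block with biotin-free BSA and salmon sperm DNA.
3. Add standard, detection antibody (0.1 to 1 µg/mL), streptavidin and primer annealed to circle (each about 1 to 10 nM), washing between additions.
4. Amplify with phi29 polymerase (0.3 U/µL, 250 µM dNTPs, 15% PEG 4000) for 60 to 90 minutes at 30 °C, then hybridise 20 to 50 nM fluorescent probe. On streptavidin glass, PEG gives single bright, round spots from products that otherwise spread into faint shapes and are missed or counted twice. Epoxy glass may behave differently, so compare 0, 10, 15 and 20% for spot count, brightness and roundness.
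5. Count ten preset fields at 40x with fixed thresholds.

Nonspecific binding usually limits sensitivity, so titrate detection antibody and streptavidin first, followed by blocking and washing, judging each by the ratio of low standard to blank. Omitting reagents one at a time locates the background. If streptavidin is responsible, order a direct antibody-oligonucleotide conjugate.

Before running samples, establish the detection limit (blank plus three standard deviations), the density at which spots merge, between-day precision, dilution linearity and spike recovery in matrix (80 to 120%). Finally, compare with the ELISA, diluting samples into the countable range.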